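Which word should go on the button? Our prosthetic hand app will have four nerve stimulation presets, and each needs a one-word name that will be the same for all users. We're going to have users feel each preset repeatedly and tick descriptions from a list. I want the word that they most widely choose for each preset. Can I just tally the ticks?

Calculate each user's selection proportion for every word and preset, then average across users so that everyone counts equally. Your tally is the right approach.

Comparing words can understate agreement when the question is where a sensation changes, since people may mark the same change with different terms. That question calls for distances between stimuli within each person. You need a name that people will share, so their actual word choices are what matters. Rank the words for each preset and put the most widely chosen one on its button.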